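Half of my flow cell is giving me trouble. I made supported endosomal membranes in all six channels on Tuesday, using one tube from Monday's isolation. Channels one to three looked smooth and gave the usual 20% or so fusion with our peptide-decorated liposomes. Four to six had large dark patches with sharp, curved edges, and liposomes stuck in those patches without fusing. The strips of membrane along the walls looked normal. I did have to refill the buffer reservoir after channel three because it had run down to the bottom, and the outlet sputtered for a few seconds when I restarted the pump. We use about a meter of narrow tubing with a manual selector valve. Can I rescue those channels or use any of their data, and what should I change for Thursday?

You almost certainly pushed air through channels four to six. The dry reservoir let air into the line, and a passing bubble strips supported membrane, leaving sharply curved bare patches where liposomes stick without fusing. Bubbles often miss the edges, hence the normal strips along the walls. A meter of tubing and a valve can also hold air and release it over several channels. With three good channels from the same tube, your prep looks fine.

I wouldn't try to rescue them. Adding more membrane or blocking with BSA may cover the bare surface, but won't restore a comparable endosomal membrane. Keep channels one to three, provided they were finished before air entered, and exclude four to six from fusion efficiencies and kinetics, recording the reason. Stuck liposomes inflate the denominator, and the wall strips experience different flow and may have subtler damage. At most, use those strips as a qualitative check.

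For Thursday, fill the reservoir with at least twice what all six channels need and secure the inlet near the bottom. Bring the buffer to room temperature and degas it for 15 to 20 minutes. Prime every valve port you'll use, then connect droplet to droplet. An inline bubble trap just before the cell is worth adding, as is a T-junction to waste.

If the line runs dry again, stop, isolate the flow cell and flush at least three line volumes to waste while tapping the valve. A meter of tubing holds about 200 microliters at 0.5 mm bore, or 50 at 0.25 mm, plus the valve volume. Brief sputtering doesn't mean all the air has cleared.

Image each channel before and after starting flow, and before adding liposomes. If patches appear only after flow despite a full reservoir, look for a fitting drawing air. If they're there beforehand, check slide cleaning and drying during assembly. Monday's endosomes should still be usable if kept at 4 °C, since freezing can spoil them for fusion. Just confirm that a control channel gives about your usual 20%.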